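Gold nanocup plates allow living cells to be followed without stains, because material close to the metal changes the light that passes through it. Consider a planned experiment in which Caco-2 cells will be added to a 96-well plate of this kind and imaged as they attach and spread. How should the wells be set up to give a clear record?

Although bare gold seems the natural surface for so short-ranged a sensor, Caco-2 cells adhere better and produce larger signals on polyethyleneimine (PEI). It also surpasses equal concentrations of poly-L-lysine and collagen IV. Apply 100 µg/mL PEI for two hours at 37°C, and wash twice with sterile water, as the free polymer is toxic. Use 20,000 cells per well, since 10,000 yield only sparse signals. Laboratories do not all get the same result, so include bare gold on the first plate, and retain PEI if it increases signal and coverage while the cells stay healthy.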